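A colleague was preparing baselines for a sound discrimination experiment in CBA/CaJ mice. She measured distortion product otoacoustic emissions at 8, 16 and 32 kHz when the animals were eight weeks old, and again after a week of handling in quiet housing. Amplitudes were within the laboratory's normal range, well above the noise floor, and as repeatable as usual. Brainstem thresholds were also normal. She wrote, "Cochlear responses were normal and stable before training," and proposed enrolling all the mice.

Her conclusion is sound, and enrollment can proceed.

Stable emissions need more caution when they are used to argue that old mice have kept their outer hair cells. Over many months, even a well-hearing strain can lose a large share of its apical cells while amplitudes hardly move. A claim about survival in those animals requires counts at the relevant cochlear places.

These mice were only nine weeks old at the second recording. They belong to a strain that hears well through young adulthood, and they spent the intervening week in quiet housing. There has been no long period of aging in which that loss could accumulate. Her sentence also describes just what she measured, namely normal responses that repeated before training.

The routine checks are therefore sufficient. She has compared amplitudes with the laboratory's reference range, confirmed that they clear the noise floor, and found ordinary variation between sessions. She should file the stimulus levels and calibration records with each baseline and begin training. Sacrificing animals for hair cell counts would not help this decision.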